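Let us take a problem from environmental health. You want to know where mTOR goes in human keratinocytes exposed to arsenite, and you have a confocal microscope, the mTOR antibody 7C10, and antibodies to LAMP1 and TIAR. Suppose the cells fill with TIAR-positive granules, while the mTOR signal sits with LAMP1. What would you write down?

An mTOR image can show just the pool that its antibody detects. In arsenite-stressed HeLa cells, 7C10 marks late endosomes and lysosomes, yet another mTOR antibody marks stress granules. That split isn't established in keratinocytes, but it means you cannot write "absent from granules" on this evidence. Get an antibody reported to stain granule mTOR and judge it against TIAR. Judge 7C10 against LAMP1. Run them on separate, identically stressed coverslips, each carrying both markers. Then write down every location along with the antibody that revealed it.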